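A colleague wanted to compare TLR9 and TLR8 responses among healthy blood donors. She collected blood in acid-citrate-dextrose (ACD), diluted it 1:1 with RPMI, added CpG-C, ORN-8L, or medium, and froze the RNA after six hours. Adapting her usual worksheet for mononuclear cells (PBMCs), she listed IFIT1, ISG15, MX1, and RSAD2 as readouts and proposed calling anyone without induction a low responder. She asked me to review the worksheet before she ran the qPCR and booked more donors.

The worksheet could label normal donors as low responders because it probably measures the wrong program. In ACD blood at six hours, both CpG-C and ORN-8L tend to induce IL-1/NF-κB genes, with little or none of the interferon signature expected from PBMCs. Knowing the receptor is not enough, since ligand chemistry and sample matrix also matter. I recommended these changes.

1. Sort the agonists by chemistry and revise the predictions. Both of hers are oligonucleotides, so she should expect inflammation and should not assume even a minor interferon component.

2. Measure IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA in the frozen RNA, alongside the four interferon genes. This change does the most to save the existing samples.

3. Score the two sets separately. For each, report the percentage of genes induced at least twofold over the donor's own unstimulated well.

4. Choose a suitable stimulus if interferon is the real interest. The small molecules R837 and R848 induce it in this preparation, although R848 also causes inflammation. For interferon driven specifically by TLR9, use PBMCs unless a blood pilot shows the response.

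5. Run that pilot before booking more donors, because the evidence is narrow and other laboratories report mixed results. Titrate each oligonucleotide in blood and PBMCs from the same people. Include R848 to test interferon production and recombinant IFN-α to test responsiveness.

6. Read the controls before blaming a donor or a vial. If both work in blood and the oligonucleotide induces interferon only in PBMCs, suspect the matrix. B-cell activation by flow cytometry offers another check that CpG-C is active.

7. Exclude endotoxin before crediting the oligonucleotides with any inflammation. Even clean stocks do not prove that the intended receptor is responsible.

I added that plasma might alter how oligonucleotides behave, but that this is unproven. Changing the anticoagulant, dose, delivery reagent, or incubation time would call for another pilot.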